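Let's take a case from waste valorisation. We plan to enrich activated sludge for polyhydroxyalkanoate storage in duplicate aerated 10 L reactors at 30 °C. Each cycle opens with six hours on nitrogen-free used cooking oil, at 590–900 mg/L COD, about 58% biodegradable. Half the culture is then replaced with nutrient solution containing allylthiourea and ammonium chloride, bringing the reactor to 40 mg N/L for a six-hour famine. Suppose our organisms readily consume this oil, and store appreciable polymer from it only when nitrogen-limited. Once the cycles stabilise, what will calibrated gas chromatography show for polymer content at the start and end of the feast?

Let's follow the nitrogen around the cycle, because storage depends on what is in the reactor, and a nitrogen-free feed doesn't guarantee a nitrogen-free feast. We start the famine at 40 mg N/L, and nothing is drained or washed out before the next oil addition. Allylthiourea blocks nitrification, so assimilation is the only substantial way for that ammonium to disappear.

How much can we assimilate? At 58% biodegradability, we supply about 340 to 520 mg/L of usable COD per cycle. Taking a rough yield of 0.35 g biomass per gram of COD, we make 120 to 180 mg/L of cells. At about 12% nitrogen, that needs only 14 to 22 mg N/L, well short of 40.

Could the famine use up the ammonium first? It would need carbon to do so. Even if we began with polymer-rich cells, we discard half of them at the exchange, so a cycle's stored carbon would support uptake of roughly 10 mg N/L at best. Any initial sludge reserves wash out over successive cycles. We therefore enter the feast with about 30 to 40 mg N/L, and the oil runs out before the nitrogen does. Our organisms grow on the oil, leaving little polymer to drive nitrogen uptake in the next famine. The stable cycle starts its feast near 40 mg N/L and ends it at roughly 20 to 25.

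So we expect gas chromatography to show low, baseline polymer content at both the start and the end of the feast, with no appreciable rise, even though the oil is consumed. To select for storage, we need to remove the ammonium before feeding, by settling and washing, or cut the dose to what the famine can consume, starting at roughly 5 mg N/L. We should then confirm that ammonium is near zero when the oil goes in.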